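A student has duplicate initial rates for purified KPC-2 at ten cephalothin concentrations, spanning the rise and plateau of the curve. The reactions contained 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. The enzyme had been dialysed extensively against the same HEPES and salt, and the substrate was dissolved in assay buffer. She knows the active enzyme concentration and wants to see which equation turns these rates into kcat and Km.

Initial rate is proportional to the fraction of enzyme occupied by substrate. At steady state, [ES] = [E][S]/Km. A competitor B adds [EB] = [E][B]/Ki, so summing the enzyme forms gives v = kcat[E]total[S]/(Km(1 + [B]/Ki) + [S]).

Phosphate is such a competitor for KPC-2, with a Ki near 7 mM, and at 50 mM it inflates Km severalfold. Here, however, both assay and stocks use dilute HEPES without phosphate, so the extra term is negligible. Fit the ordinary equation, v = kcat[E]total[S]/(Km + [S]), by nonlinear regression, and report the uncorrected constants with the buffer composition.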